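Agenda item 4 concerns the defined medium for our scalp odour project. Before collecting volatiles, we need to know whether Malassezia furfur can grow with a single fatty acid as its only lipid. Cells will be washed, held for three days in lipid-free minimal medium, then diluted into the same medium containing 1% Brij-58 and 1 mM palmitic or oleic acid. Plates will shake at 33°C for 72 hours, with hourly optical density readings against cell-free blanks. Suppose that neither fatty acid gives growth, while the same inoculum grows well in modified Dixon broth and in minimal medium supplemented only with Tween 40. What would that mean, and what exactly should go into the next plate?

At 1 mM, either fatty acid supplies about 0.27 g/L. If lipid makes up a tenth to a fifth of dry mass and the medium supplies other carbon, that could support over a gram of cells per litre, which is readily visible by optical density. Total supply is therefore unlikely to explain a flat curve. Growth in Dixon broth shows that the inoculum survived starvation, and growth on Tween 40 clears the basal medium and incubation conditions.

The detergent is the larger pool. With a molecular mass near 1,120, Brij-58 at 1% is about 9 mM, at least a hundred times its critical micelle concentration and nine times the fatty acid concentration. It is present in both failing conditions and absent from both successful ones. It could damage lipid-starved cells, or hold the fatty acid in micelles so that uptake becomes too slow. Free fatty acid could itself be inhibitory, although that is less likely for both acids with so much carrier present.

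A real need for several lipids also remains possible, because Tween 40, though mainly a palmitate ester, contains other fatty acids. Could any further negative in Brij distinguish that need from a bad carrier? If less detergent also gave nothing, both explanations would survive, with precipitating palmitate as an added complication. Growth on the same acid in another carrier would settle the matter, provided that carrier could not feed the cells. This rules out the Tweens.

The choice of substitute is empirical and could not be reached from these sums. Starved M. furfur tends to grow well on either acid dispersed in 1% Tergitol NP-40, which supports no growth alone, while reducing Brij-58 generally brings no rescue. Whether Brij harms the cells or withholds the lipid remains unknown. Little is known about variation between strains, so wells with and without fatty acid must show that the substitution works for this one.

The negative would leave single-fatty-acid growth open, with Brij the likely obstacle. The next plate should contain the starved inoculum in minimal medium with 1% Tergitol NP-40 (not Nonidet P-40) and either acid at 1 mM, without Brij. Add a Tergitol-only control and read each mixture against its own cell-free blank.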